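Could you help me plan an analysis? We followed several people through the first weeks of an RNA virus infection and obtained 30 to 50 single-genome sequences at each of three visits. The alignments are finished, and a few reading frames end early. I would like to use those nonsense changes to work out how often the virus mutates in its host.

A nonsense change reaches your alignment through a fresh copying error, host editing or inheritance. Inheritance is possible because defective genomes can persist, probably helped by intact genomes in the same cell. Tallying every affected sequence can therefore count one error several times.

1. Look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If present, give those sites their own rate, merging repeats only with evidence of shared ancestry.
2. At the remaining sites, list single-base stops against each founder's consensus.
3. Combine all visits for each person. Count each position and substitution once, unless it clearly arose in separate founder lineages. Sum across people to get N. At your depth, coincidental matches are negligible.
4. Sum the possible stop-creating substitutions at those sites over every genome, including identical ones, to get T.
5. Report μ = 3N/T per nucleotide per cycle, assuming equally likely substitutions, with an exact Poisson interval.

Show the repeats and the unmerged estimate too. Your result may still run high, since even a stop seen once can be inherited.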